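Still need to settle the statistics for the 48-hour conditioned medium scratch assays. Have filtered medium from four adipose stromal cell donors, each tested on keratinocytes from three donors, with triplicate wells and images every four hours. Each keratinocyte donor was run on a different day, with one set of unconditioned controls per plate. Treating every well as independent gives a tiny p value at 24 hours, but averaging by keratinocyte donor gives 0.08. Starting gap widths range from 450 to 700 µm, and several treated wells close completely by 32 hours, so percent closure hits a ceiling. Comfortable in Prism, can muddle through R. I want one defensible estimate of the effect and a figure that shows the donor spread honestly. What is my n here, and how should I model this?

Your n is four medium donors crossed with three keratinocyte donors. Wells are technical replicates, and the twelve combinations aren't independent either. The tiny p value is pseudoreplication, while the 0.08 comes from a test with two degrees of freedom that ignores variation between medium donors.

I'd analyse it like this:

- Use edge speed. Divide gap area by imaged scratch length to get mean width, fit width against time and halve the rate of narrowing to get µm/hour. Use one roughly linear window before any well closes, such as 0 to 20 hours. This avoids the ceiling and the built-in dependence on starting width.
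- Average the triplicates and subtract the matching plate's control mean, giving twelve differences.
- In R, load lmerTest and fit `lmer(delta ~ 1 + (1|asc_donor) + (1|kc_donor), data = d)`. The intercept is your effect. Report its 95% confidence interval with Kenward-Roger degrees of freedom, available through emmeans. With one plate per day, the keratinocyte term also absorbs the shared control error. If several plates per day each held multiple media, add a plate term.
- Don't be surprised by a singular fit, because so few donors give poor variance estimates. Report it, and give your analysis of three keratinocyte means, redone on speed, as a sensitivity check.

In Prism, plot the twelve differences grouped by medium donor and coloured by keratinocyte donor, with a zero line and the overall estimate and interval alongside. State that keratinocyte donor is confounded with day, and that closure includes proliferation unless you blocked it.

Fix the window before running the model, and expect a wide interval that may include zero. If you need a firmer answer, plan a set number of extra donors of whichever type varies more, since extra wells will add little.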